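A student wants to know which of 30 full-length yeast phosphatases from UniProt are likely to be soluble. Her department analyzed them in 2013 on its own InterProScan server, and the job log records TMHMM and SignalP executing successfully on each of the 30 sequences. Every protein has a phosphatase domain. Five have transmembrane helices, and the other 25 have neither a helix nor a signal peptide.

**Question 1. When is a missing helix in InterProScan output of this age uninformative?**

It is uninformative when the predictor may never have run. The online service could omit transmembrane predictions for sequences identical to UniProt entries, reportedly because of licensing.

**Question 2. Does that concern apply to her phosphatases?**

It does not. Although they came from UniProt, the log shows that both predictors processed every sequence.

**Question 3. What should she report?**

She should report the 25 as "predicted soluble" using the existing output. They are complete, they were tested, and no anchor was found.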